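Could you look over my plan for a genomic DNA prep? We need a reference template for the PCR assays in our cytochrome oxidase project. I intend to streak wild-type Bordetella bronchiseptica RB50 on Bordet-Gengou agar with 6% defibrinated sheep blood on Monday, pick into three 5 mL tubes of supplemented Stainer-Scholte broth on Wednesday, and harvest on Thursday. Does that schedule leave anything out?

A hasty reading of a clear tube can get one strain in an oxidase project badly wrong. B. bronchiseptica with Cta1 as its sole cytochrome oxidase sometimes gives no growth when moved from Bordet-Gengou agar into Stainer-Scholte broth, although that broth supports it well. That mutant needs an intervening passage on Stainer-Scholte agar.

Your template is coming from wild-type RB50, which starts readily from blood plates. You also have no growth comparison that calls for matching its history to a mutant's, so another plate would only delay the DNA.

Streak on Monday and incubate at 37°C. Colonies should be ready on Wednesday, after the usual 48 hours. Pick a well-isolated one into each of your three tubes, and shake at 37°C for about 18 hours. On Thursday, check that the cultures are turbid, pellet the amount of cells your extraction procedure calls for, and purify the DNA as you normally would.

Keep your schedule as written, and inoculate straight from the blood plate.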